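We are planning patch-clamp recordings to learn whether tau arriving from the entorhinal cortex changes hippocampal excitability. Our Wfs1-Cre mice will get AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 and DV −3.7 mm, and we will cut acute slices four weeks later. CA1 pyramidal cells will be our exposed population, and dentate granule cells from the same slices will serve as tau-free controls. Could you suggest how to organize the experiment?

Raise your injection to DV −3.3 mm, where spread is CA1-selective. At −3.7 mm, expect tau in your intended dentate controls and less in CA1, because Wfs1-Cre does not fix the destination by itself. Data on this shift are sparse, so begin by tracing axons from both depths with a Cre-dependent reporter. Save entorhinal tissue from every recorded mouse, and have each injection's center and ventral reach scored blind to hippocampal results. Analyze deep placements separately, and stain the recorded slices for human tau in both subfields before calling any granule cell tau-free.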